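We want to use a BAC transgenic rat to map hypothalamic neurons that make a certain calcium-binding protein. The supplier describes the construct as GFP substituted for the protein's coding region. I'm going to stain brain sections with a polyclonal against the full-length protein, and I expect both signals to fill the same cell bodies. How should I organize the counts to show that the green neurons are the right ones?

Sequence the transgene junction before you count anything. Use primers in the 5′ untranslated region and GFP, and look for native codons left in frame. Any retained residues would fall within your full-length immunogen.

In one mouse retinal BAC line, such a leftover creates a GFP fusion that the antibody to the native protein stains. If your rat does likewise, even misplaced GFP would appear validated. Both your signals should be cytoplasmic, so location may give no warning.

Next, stain transgenic and nontransgenic sections together without anti-GFP, looking for extra stained cells in the transgenics.

Until the antibody is cleared, use an independent marker of these neurons, allowing for other cells it labels. Combine it with the antibody in nontransgenics and with GFP in age-matched transgenics. Calculate the fraction of protein-positive or green cells carrying the marker, and the fraction of marker-positive cells carrying protein or GFP. Compare both at two or more ages.

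Present any match as agreement between populations, and use direct overlap only once the reporter proves free of the antibody's epitopes and the staining patterns agree.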